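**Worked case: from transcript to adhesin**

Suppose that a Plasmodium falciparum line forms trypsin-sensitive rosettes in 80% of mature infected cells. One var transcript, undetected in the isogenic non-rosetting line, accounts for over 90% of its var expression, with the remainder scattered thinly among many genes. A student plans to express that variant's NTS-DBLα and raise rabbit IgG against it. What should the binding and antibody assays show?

A candidate is being chosen by its absence from a control, and criteria this strict can shut out genuine but less clear-cut cases. When two var transcripts are abundant, the exclusive one can be a passenger, despite staining almost every mature infected cell. The adhesin, apparently displayed with it, is overlooked because the control transcribes a little of it.

That error requires an abundant rival to overlook, and this line has none. It shows the normal pattern of a single dominant variant, which usually needs only functional confirmation.

The student should proceed with the one construct. Expect it to bind uninfected erythrocytes after an hour on ice at 100 µg/ml. The IgG should stain roughly the rosetting fraction of cells, and will probably disrupt rosettes at 10–100 µg/ml.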